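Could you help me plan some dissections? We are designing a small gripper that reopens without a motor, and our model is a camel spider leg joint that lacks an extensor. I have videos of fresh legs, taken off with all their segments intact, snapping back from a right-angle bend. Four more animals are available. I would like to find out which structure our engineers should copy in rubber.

First establish whether there is a solid spring to copy. An intact leg can hold hemolymph behind a narrow base, so your bend may be squeezing a fluid chamber that pushes back. Your videos show only that the body is unnecessary.

Kill the animals with ethyl acetate vapor to leave the muscles slack, and work under buffered saline. Keep your right-angle bend throughout.

1. Record attached legs at resting and raised body pressure.
2. Detach them, check how narrow the coxal opening is, and number successive bends. Gradual slowing could mean leakage.
3. Cut away the coxa. A sudden loss of speed suggests that it was retaining pressure.
4. Excise the target joint with half of each neighboring segment, both ends unsealed. Give this test priority, because the piece cannot trap fluid.
5. If it still snaps open, cut only its ventral membrane, preserving the dorsal hinge.

Copy the membrane if step 5 stops the movement. Consider a fluid-filled design if steps 3 and 4 already stopped it. These tests have had little validation and cause damage, so obtain torque-angle curves at known pressures before building anything.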